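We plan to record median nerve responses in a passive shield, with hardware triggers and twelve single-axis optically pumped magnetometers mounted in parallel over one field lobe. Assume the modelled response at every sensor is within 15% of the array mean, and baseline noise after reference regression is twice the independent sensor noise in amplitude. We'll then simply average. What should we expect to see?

Timing jitter shouldn't blur the peak, given your hardware triggers.

You are leaving some shared background in the data, and removing such background often pays even at a heavy cost in signal. In small clusters, homogeneous field correction can halve amplitudes and still improve the signal-to-noise ratio. But it must preserve a greater fraction of signal than of noise.

Your geometry prevents that. With parallel sensors, the correction subtracts the array mean, leaving at most 15% of your response. Independent sensor noise mostly survives, so nearly half of your baseline noise would remain. You would be about three times worse off, at best.

Go ahead with filtering, regression and averaging, without the correction. Expect a deflection near 20 ms with the same polarity and similar height on all twelve channels, becoming clearer as trials accumulate.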